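In immunocompetent mice infected peripherally with some lyssaviruses, a single dose of neutralizing antibody can postpone fatal disease without preventing it. Treated mice can have clear early brain scans and look well while untreated controls sicken, even as virus keeps replicating at the inoculation site. Virus can then surge in the brain two to three weeks after dosing. The risk does not end there: with at least one rabies strain, occasional deaths come five to ten weeks after infection. Scoring survival when the controls die therefore risks counting delayed deaths as cures.

Relapse is not inevitable, and some single-dose regimens give lasting survival even after virus reaches the brain. With at least one antibody, lasting control requires adaptive immunity, without which treatment only delays death. Relapse in immunocompetent mice might also reflect an inadequate host response, but this is unproven, and the virus could instead outlast or escape the antibody. Before crediting protection to neutralization alone, include treated mice lacking adaptive immunity and an equally neutralizing Fc-disabled antibody as controls.

By default, follow every treated animal for months, and allow for relapse with other neurotropic viruses and hosts too. With a luciferase reporter virus, a workable schedule starts three or five days after infection. Image the inoculation site, spine and brain three times a week for two weeks, then weekly until at least two consecutive scans are negative at every site. Keep watching the animals afterwards. Before claiming clearance, run quantitative RT-PCR on the brain, because imaging misses low burdens and viral RNA can persist for months. This assay is terminal, and a positive result does not establish infectious virus or future relapse.

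Expect earlier dosing to protect better, but assess long-term survival separately for each dosing time. Worse protection from an earlier dose is an unconfirmed exception, so repeat any such result with larger groups before trusting it. Nothing here justifies delaying human post-exposure prophylaxis.

Results differ between labs, so check your own virus, antibody and dose. Keep an early-dosed and a later-dosed group, recording weight and clinical signs to about day 100. Compare survival at the last untreated control death with final survival. If animals decline late, quantify brain viral RNA, since healthy survivors can also test positive at low levels. Report those with loads comparable to sick untreated controls as delayed disease. If none decline, report durable protection for that regimen and period.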